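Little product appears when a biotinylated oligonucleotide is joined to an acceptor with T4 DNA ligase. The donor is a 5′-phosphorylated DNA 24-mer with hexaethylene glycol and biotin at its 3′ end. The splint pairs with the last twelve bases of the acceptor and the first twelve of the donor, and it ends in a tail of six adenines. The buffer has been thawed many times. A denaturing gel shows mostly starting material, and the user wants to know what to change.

Troubleshoot this as a routine nick ligation, beginning with fresh buffer.

Unpaired adenines cause trouble when the phosphorylated nucleotide hangs from a flexible tether and must reach across them to the junction. A long, stiff stack can then exceed the tether's reach, and two thymidines are the better choice opposite hexaethylene glycol. Here the linker is at the donor's far end, and the splint pairs continuously on both sides of the nick. Nothing has to reach across the adenine tail, so keep the splint as it is.

Repeated thawing can degrade the ATP and DTT in ligase buffer. Take a new aliquot with the supplier's usual ATP concentration, anneal the three strands at roughly equal concentrations, and ligate under the standard conditions. Run a known good nicked duplex alongside.

If that control fails too, replace the enzyme. If only your sample fails, verify the donor's 5′ phosphate, the acceptor's free 3′ hydroxyl and the pairing at the nick, and desalt the oligonucleotides. An ordinary nick should seal quickly once the reagents and ends are sound.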